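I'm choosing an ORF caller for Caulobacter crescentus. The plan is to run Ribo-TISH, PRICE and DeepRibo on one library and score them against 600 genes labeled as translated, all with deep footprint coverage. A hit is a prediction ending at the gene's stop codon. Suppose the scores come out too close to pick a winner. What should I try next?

Most people would suggest more sequencing, but your reference genes are already deeply covered.

Look instead at how little a prediction must get right to score: a single endpoint. A test that inspects only one part of an answer cannot separate complete answers from incomplete ones, so very unequal methods can tie.

Here, a call spanning the last 20 codons of a 400-codon gene earns as much as a call spanning all 400. On bacterial data, Ribo-TISH and PRICE often report short fragments nested in genes, whereas DeepRibo generally gives full-length ORFs. Your rule flatters the first two, and a tie could lead you to adopt a caller that seldom recovers a whole gene.

A shared stop doesn't show recovery, so rescore the predictions you have. Require one call to cover 70% of the gene, and the gene to cover 70% of that call, using coding-region coordinates:

`bedtools intersect -u -s -f 0.7 -r -a labels.bed -b predictions.bed | wc -l`

Divide by 600, then repeat with `-f 0.01` and `-f 0.9`. Where a score falls steeply, browse the genes that pass only the loose test, looking for fragments or overlapping neighbors. Report all three values, and compare the callers at 70%.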